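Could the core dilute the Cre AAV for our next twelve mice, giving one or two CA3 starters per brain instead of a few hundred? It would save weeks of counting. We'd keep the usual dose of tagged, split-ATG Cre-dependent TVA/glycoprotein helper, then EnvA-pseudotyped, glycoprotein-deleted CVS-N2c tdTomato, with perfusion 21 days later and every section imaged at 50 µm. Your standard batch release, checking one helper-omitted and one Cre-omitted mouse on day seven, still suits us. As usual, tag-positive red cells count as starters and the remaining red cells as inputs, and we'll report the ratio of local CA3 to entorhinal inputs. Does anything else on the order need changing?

Going from a few hundred starters to one or two cuts the real input count enormously, while the helper and rabies doses stay the same. Any red cells that arise without Cre should therefore be about as numerous as before. They would cluster around the injection, in CA3, and any without a detectable tag would be scored as local inputs, directly inflating the numerator of the ratio.

How much background should I expect? The split-ATG design strongly suppresses expression from unrecombined helper, which removes much of the usual concern. It cannot exclude rare genomes that recombined during production, and very little TVA is needed to admit EnvA virus, potentially less than the tag stain reveals. Residual rabies particles carrying native glycoprotein could also infect cells directly. For illustration, twenty stray cells would vanish among ten thousand local inputs but seriously distort a count of fifty.

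The batch release looks for the right things, but one mouse per control at day seven mainly excludes a grossly bad preparation. It says little about variation between injections, or how many cells become visible by day 21. A batch could properly pass and still be unsuitable here.

Starter loss over three weeks worries me less. N2c is comparatively gentle, and the ratio does not divide by starter number, although some brains may have no identifiable starter. Imaging every section deals with the danger of sampling past a lone cell.

I would have the core dilute the Cre, but add three or four Cre-omitted mice before committing the twelve, using the same helper and rabies lots and doses, perfusion at day 21, and the same complete counting. These capture both background routes, and nearly empty brains are quick to count. If their tag-negative red cells are negligible beside the local inputs expected from one or two starters, proceed as planned. If they are an appreciable fraction, use enough Cre that real inputs dominate, since subtracting a variable background from such small counts would leave the ratio unreliable.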